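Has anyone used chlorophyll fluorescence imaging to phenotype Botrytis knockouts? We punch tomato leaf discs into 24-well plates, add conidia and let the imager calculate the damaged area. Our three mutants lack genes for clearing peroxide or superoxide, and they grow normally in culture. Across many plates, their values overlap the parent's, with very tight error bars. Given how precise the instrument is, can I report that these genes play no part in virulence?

**Best answer:** Not yet. Your discs are detached tomato tissue, which can mask such defects however precisely you measure. Image attached bean, Nicotiana benthamiana and Arabidopsis leaves alongside the discs, inoculating every strain together. Normalise damage to the parent per host and run, then test the strain × host interaction, allowing for plant and run. Follow up on RBOHD activation-impaired Arabidopsis: mutants gaining proportionally more than the parent points to host oxidants. Nobody should assume detachment is the cause, since evidence is sparse. Comparing your discs with attached tomato would check that.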